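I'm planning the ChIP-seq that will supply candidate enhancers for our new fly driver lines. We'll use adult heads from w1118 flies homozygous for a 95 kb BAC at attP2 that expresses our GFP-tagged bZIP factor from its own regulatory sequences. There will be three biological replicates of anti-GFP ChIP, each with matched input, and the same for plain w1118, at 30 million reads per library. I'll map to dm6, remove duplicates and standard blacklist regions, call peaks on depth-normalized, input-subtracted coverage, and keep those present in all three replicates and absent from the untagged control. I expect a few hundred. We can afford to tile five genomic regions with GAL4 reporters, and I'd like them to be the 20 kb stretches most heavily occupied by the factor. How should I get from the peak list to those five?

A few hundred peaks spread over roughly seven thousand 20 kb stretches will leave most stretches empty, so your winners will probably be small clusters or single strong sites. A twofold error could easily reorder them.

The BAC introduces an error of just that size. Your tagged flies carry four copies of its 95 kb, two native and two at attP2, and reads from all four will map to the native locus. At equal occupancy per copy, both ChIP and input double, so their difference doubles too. Does a call there need to reflect binding at all? The same doubling applies wherever background happens to run a little above input, as it often does in open chromatin. Bumps that would normally fall below your threshold could become a row of peaks across the clone. All three replicates carry the extra DNA and plain w1118 does not, so neither filter can be trusted to remove them.

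An average 95 kb should hold less than one of your few hundred peaks. Even a handful of false calls could therefore produce a winning window, and they might still do so with their scores halved. With only five regions to tile, I would rather risk losing a real site.

Before ranking, set aside every peak in the BAC's whole source interval, flanking genes included. Restore one only on independent evidence, such as a strong match at its summit to a selective motif derived from the peaks elsewhere. Then sum the retained signal, averaged across replicates, in sliding 20 kb windows and take the five highest that don't overlap.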